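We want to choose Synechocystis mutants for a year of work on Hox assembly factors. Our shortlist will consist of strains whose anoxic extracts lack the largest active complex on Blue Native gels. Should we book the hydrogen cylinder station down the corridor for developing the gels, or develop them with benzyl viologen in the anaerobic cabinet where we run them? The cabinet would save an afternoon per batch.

Band color comes from enzyme passing electrons from hydrogen to dye, so a blank can reflect the staining conditions. With benzyl viologen in cabinet gas, even normal extracts lack the prominent 210 kDa band seen under 100% H2. It follows that normal assemblers could land on your shortlist. Stain under pure hydrogen, sealed and safely vented, with 1 mM methyl viologen and separately 1 mM benzyl viologen. Check the gas effect with a cabinet benzyl viologen duplicate matched for extract, load and time. Book the station, and shortlist strains lacking the band there while wild type shows it.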